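Dear student,

How far would you trust a number measured on something else? Fish biologists check ages by matching radiocarbon in ear stones to a dated reference. A coral reference can read higher than local fish, possibly because of its surroundings, and the fish then seem too young.

Likewise, a program that counts membrane-spanning helices can score well across proteins generally, yet fail on half of one family, for reasons still unknown. Anyone quoting its general score will expect too much. Both forecasts describe their source better than their target.

Now consider your plan.

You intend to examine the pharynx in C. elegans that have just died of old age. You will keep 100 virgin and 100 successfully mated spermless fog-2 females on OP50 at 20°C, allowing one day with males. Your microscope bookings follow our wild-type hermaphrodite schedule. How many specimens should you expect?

That schedule imports another animal's yield, and so assumes its fates. The hermaphrodite is your coral or benchmark, and promises over 90 specimens per group. You may get half that.

No analogy could tell you why. Virgins seldom dry out on the wall, about 1%, but over half can rupture through the vulva. Mating nearly removes that loss, yet even a day of it can cost half the mothers through internal hatching.

Expect 40–45 specimens per group, representing only animals that escaped those fates. If you need 90, start about 225 each. Other laboratories' experience is mixed, so first follow a small batch for life and tally each cause of loss.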